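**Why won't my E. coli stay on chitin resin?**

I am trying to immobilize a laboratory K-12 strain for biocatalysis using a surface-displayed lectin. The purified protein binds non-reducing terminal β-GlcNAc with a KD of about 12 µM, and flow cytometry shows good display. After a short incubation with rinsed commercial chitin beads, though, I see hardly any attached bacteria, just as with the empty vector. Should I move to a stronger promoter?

**Best answer:** Try a partial chitinase digest of the resin before recloning. Your lectin can use only one end of each chain, and many ends are probably buried. Micromolar binding holds a bacterium when several contacts form together, and extra lectin cannot supply missing ligand. Cutting within chains creates more ends.

Save some untreated resin and expose the rest to an endo- and exochitinase mixture. As an untested first guess, use 0.1–1 mg/mL at pH 6 and 25 °C for 15, 60 and 240 minutes. Rinse well afterward, because the liberated sugars compete for the lectin.

Then put stained lectin and empty-vector cells on both resins, adding 10 mM CaCl₂ if binding requires calcium. Wash twice and compare attached/(attached + free) in roughly ten fields each. Pick the gentlest digest that separates the strains without breaking the beads.

The support for this comes from one lectin on yeast and one bead source, so your controls must establish whether it carries over. Look for attachment that needs both display and digestion and is blocked by free GlcNAc.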